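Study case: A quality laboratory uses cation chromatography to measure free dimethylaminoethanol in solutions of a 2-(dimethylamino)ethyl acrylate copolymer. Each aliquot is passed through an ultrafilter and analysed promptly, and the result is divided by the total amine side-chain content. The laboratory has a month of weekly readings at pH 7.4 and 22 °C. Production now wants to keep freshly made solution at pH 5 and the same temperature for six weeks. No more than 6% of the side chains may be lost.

The detail a polymer chemist would spot is that these acrylate esters are crowded among amino groups, and that every reading comes from a pH other than the one proposed for storage.

Question 1. Can the existing rate be converted to pH 5?

It cannot be converted by hydroxide concentration. That would promise a 250-fold slowdown, whereas you should expect roughly sevenfold initially and twentyfold afterwards. The local environment of the amines is the likely reason, though this is not established. Weekly sampling also hides the fast first day. Both problems belong to the polymer, so using chromatography in place of NMR changes neither.

Question 2. What limit is reasonable before new data arrive?

Calculate the budget B = −ln(1 − L) for the permitted loss L, giving 0.062. Subtract −ln(1 − x0) if a fraction x0 is already hydrolysed. Divide by the initial rate constant k1, provisionally 0.016 per day at pH 5 and 22 °C. The result is a little under four days. This is deliberately cautious, but it offers no support for six weeks. The constant rests on limited evidence from dilute solutions in deuterated saline, so it needs checking locally.

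Question 3. How could the laboratory justify a longer period?

It should prepare the real pH 5 formulation and measure the released fraction x at once, several times during day one, and every day for a week or more, continuing through any period it hopes to claim. It should verify analyte recovery through the filter and track pH, since the polymer's own buffering can shift it.

Next, it should graph −ln(1 − x) against time and fit slopes k1 and k2 on either side of the observed bend t1, expected near one day. With upper confidence bounds on the slopes, expiry is B/k1 when B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2. An independent batch held to expiry provides the final check.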